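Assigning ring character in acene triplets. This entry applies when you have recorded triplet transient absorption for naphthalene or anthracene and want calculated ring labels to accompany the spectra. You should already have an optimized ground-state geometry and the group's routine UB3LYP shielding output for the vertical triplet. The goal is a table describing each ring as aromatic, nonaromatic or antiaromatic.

1. Treat the routine output as provisional. Its NICS(1)zz can exceed the multiconfigurational value by about 10–30 ppm despite negligible spin contamination, so +10 ppm does not establish antiaromaticity.
2. Recompute with state-optimized CASSCF-GIAO/6-311G(d) in Dalton, keeping the geometry. Use the full π space, (10,10) for naphthalene or (14,14) for anthracene, to capture nondynamic correlation. This step matters most.
3. Verify the state's symmetry and main configurations, because roots can come out in the wrong order.
4. Tabulate −σzz at 1 Å above each ring, along the normal. Include only the orbital term so that ground-state comparisons remain valid. Clearly negative means aromatic, clearly positive means antiaromatic, and a few ppm either way means nonaromatic.
5. If resources rule out step 2, pair UB3LYP with an otherwise identical UHF job, since their errors usually oppose. Adopt shared labels. For modest values of opposite sign, enter both as "probably nonaromatic."
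6. Confirm nonaromatic entries with near-zero isotropic NICS(0) and NICS(1), because CASSCF lacks dynamic correlation and is itself approximate. Skip NICS(0)zz, which can stay strongly positive in such rings.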